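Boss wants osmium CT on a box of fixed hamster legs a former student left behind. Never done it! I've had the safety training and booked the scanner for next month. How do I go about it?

Assuming the target is marrow fat, you scan the intact bones, decalcify, stain the lipid with osmium and rescan. Start three spare tibiae now, since hamster bones will take longer than the mouse protocols suggest. First check what they were stored in, and for how long. Formalin or PBS is fine, but prolonged ethanol can extract lipid, and paraffin processing rules the method out. Confirm the labels and which bones your boss wants.

Strip the muscle, wash out the fixative and scan at about 10 µm for bone structure and marrow volume. Decalcify in 14% EDTA, pH 7.4, at 4°C with rocking, changing it every two or three days. Allow three to four weeks and confirm by X-ray, because leftover mineral can be counted as fat. Room temperature is faster if your booking is tight. Wash well afterward.

In the fume hood, immerse each bone in 1% osmium tetroxide with 2.5% potassium dichromate for 48 hours at room temperature, using equal volumes of 2% and 5% stocks. Buy the osmium as solution, use tightly capped tubes in secondary containment, and wear double nitrile gloves, goggles and a lab coat. The vapor damages eyes and lungs, and dichromate is carcinogenic, so arrange waste collection beforehand and have someone experienced join your first run. Wash repeatedly over a day, collecting the washes as hazardous waste, then transfer to clean tubes.

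Scan the bones moist and sealed, starting around 10 µm and 70 kVp with a 0.5 mm aluminum filter. Use one threshold throughout, and report fat volume over marrow volume separately for proximal and distal regions. Tell the core that osmium is coming.

The main pitfall is poor penetration, which shows as bright rims around unstained centers in dense fat. If your pilot shows that, cut the shafts at a consistent spot outside your measurement regions and stain longer. Also check the slices for a split proximal cortex, since escaped marrow makes a bone look lean, and take proximal and total fat only from unruptured bones. Years of storage may promote this in mouse tibiae, though whether it does in hamsters is unknown. Keep the opposite legs for histology, which also works if storage has removed the lipid.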